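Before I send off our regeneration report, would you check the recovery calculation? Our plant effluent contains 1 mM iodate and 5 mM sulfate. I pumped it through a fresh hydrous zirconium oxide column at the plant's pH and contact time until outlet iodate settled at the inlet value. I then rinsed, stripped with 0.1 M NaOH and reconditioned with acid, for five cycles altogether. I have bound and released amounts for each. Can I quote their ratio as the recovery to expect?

Yes, you can. Recovery estimates mislead when a column is loaded with concentrated, competitor-free iodate and the result is applied to weaker water containing sulfate. That loading creates an alkali-resistant residue that would largely be absent in service. You loaded with the plant effluent itself, so your measurements already reflect the right conditions.

Calculate 100 times released over bound for each cycle. List the first on its own, because fresh oxide can return less, and quote the mean and spread of the remaining four as routine recovery. Send the report without any correction for loading conditions.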